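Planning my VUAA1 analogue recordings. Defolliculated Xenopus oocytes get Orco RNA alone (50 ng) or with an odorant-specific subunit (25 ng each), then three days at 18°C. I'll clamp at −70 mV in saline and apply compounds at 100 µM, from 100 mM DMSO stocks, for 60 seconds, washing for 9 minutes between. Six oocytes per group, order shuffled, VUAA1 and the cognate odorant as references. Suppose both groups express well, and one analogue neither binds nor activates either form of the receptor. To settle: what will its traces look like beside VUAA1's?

Let's start with what reaches the oocyte. Diluting 100 mM stock to 100 µM leaves 0.1% DMSO, about 14 mM. Against roughly 200 mOsm saline, that is a small addition of a solute that crosses membranes readily. We might see a few nanoamps of solvent or solution-switching artefact, whereas well-expressed receptors should give VUAA1 currents of roughly hundreds of nanoamps or more. A lipophilic analogue could disturb the membrane directly, but it would need to cause a substantial leak to resemble that response, and nothing here suggests it would.

Next we set washout against the interval. Assuming a chamber of a few hundred microlitres and flow of a couple of millilitres per minute, nine minutes provides dozens of volume changes. VUAA1 is hydrophobic and can linger in tubing or yolk, so clearance may be slower than bath exchange. Still, even a two-minute decay constant leaves only about 1% of the response. Any remainder would look like a fading tail already present before the analogue arrived, and shuffling prevents it from consistently following one compound.

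Could the response run out instead? Repeated activation can cause rundown, but it would have to nearly abolish the current to make VUAA1 look inactive. With 60-second pulses, long washes and reference applications, that is unlikely and would be visible.

So we expect the analogue's traces to stay essentially flat at the holding current in both groups, apart from drift or a tiny switching blip. VUAA1 should produce a clear inward current, downward by convention, that develops over seconds to tens of seconds and recovers during washing. It should activate both Orco alone and the heteromer, probably with a larger response from the heteromer. The cognate odorant should activate only the oocytes with both subunits, and the analogue should leave subsequent reference responses unchanged.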